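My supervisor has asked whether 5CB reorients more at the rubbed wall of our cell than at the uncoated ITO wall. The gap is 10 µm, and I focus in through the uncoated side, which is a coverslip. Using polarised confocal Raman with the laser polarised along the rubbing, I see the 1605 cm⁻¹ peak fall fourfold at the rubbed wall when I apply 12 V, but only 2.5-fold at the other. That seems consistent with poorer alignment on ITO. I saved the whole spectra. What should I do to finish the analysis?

Go back to the spectra and extract the 625 cm⁻¹ band before crediting the surfaces. The voltage alters the refractive index along the beam path, so the focal spot changes position and shape. Your two walls lie at different depths and suffer different signal changes. This can account for most of a gap like yours, however plausible the alignment explanation sounds.

Confirm on an untwisted, uniformly aligned cell that 625 cm⁻¹ is unaffected by rotating the polarisation. Then, writing S for 1605 cm⁻¹ and N for 625 cm⁻¹, work out R = (S_off/N_off)/(S_on/N_on) for each wall. Equivalently, divide your 4 and your 2.5 by their own N_off/N_on. Both bands come from the same volume, so the collection change drops out.

Put error bars on R that include the reference's noise. If the walls now agree, the original gap was optical. If they still differ, you have support for unequal reorientation. Test your idea about poorer starting alignment separately, using S/N at zero volts. Agreement would not rule out a pinned surface layer too thin to resolve.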